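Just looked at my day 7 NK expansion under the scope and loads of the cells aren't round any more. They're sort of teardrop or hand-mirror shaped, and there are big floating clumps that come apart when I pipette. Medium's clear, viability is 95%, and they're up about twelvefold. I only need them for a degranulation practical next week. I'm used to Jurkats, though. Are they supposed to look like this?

Yes, that's just how healthy, activated NK cells look. The teardrop or hand-mirror shape means that they're polarised and crawling, with the handle being the trailing end, called the uropod. Loose clumps are normal too, because activation makes them stick to each other. Jurkats are much rounder by comparison. With clear medium, 95% viability and twelvefold growth, there's nothing to fix.

To have them at their best for next week, I'd do the following.

1. Count every two days, gently breaking up the clumps first, and dilute to about 0.5 to 1 million per ml. They can grow quickly in the second week and exhaust the medium over a weekend.
2. Add fresh cytokine at each feed, at whatever concentration you've been using. Unlike Jurkats, they depend on IL-2 or IL-15 and decline without it.
3. Freeze a few spare vials while they're growing well. If you need them, allow a day or two in cytokine after thawing, since freshly thawed cells respond poorly.
4. Feed them the day before the practical, and split your targets then too so that they're in log phase.

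For the assay itself, 100,000 NK cells with an equal number of K562 per round-bottom well works nicely. Put the CD107a antibody in at the start, because the marker is taken back inside after reaching the surface. Add monensin after the first hour and stop at about four hours, then stain for CD56, CD3 and viability. If the class is short, two hours without monensin usually gives a clear result.

Include NK cells alone for background and PMA with ionomycin as a positive control. Expanded cells can have some resting CD107a signal, so have the students set their gate on the NK-only well. They're also larger than resting lymphocytes, so open up the scatter gate. A quick trial a couple of days beforehand will give you saved cytometer settings and a spare dataset for anyone whose staining fails.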